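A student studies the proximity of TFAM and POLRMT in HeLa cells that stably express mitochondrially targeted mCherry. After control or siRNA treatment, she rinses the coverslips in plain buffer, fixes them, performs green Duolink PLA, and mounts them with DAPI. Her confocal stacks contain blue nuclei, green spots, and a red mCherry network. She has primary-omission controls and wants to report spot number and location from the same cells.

Question 1. When do counting and localization call for separate coverslips?

They do when living cells are loaded with MitoTracker Red CM-H2XRos before fixation, because that dye can reduce PLA spot numbers.

Question 2. Does that concern apply to her experiment?

No. Her red signal comes from an expressed protein, and the cells received no MitoTracker.

Question 3. How should she proceed?

She can use the same cells for both readouts. She should threshold projections using her controls, divide spots by nuclei, judge location in single planes, and check whether mitochondrial content differs.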